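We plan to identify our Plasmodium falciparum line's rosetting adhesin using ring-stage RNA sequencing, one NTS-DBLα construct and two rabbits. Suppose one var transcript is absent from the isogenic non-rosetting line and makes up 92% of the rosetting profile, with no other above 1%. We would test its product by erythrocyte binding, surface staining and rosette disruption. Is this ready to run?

Narrowing to one candidate through absence from a control can be risky, because rigid requirements exclude real cases that miss the ideal. When two var transcripts are abundant, the exclusive one can be a passenger, apparently displayed alongside the adhesin, and still stain almost every mature infected cell. Both then need functional tests.

That problem requires an abundant rival, and your profile has none. One dominant, enriched transcript is the normal pattern and usually needs only confirmation.

Go ahead with your single construct. Test binding at 100 µg/ml and IgG disruption at 0.1–100 µg/ml with the standard controls, and assign the adhesin if both agree with the staining.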